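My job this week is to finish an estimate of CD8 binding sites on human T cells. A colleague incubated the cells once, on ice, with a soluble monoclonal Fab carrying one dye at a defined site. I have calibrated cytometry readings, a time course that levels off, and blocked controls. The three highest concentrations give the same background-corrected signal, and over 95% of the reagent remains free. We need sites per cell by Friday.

Can I trust a plateau from one incubation? I would hesitate with antibody-coated nanobeads, where particles may vary in antibody number and orientation. There, a small reactive fraction may run out while most beads remain free. The warning sign is a plateau that rises with dose, and the remedy is repeated rounds of fresh beads.

My reagent, though, is a soluble Fab whose molecules all have essentially the same binding site. What remains free is as usable as what bound. The titration agrees, because if the supply of active reagent were limiting, adding more would have raised the signal. I have no reason to add replenishment rounds.

I will do the ordinary analysis. I will take readings from the flat part of the time course, subtract the blocked control at each concentration, and convert fluorescence to molecules using the calibration. Then I will fit B = Bmax × L/(Kd + L), where L is the free Fab concentration, and report Bmax with its uncertainty as accessible sites per cell.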